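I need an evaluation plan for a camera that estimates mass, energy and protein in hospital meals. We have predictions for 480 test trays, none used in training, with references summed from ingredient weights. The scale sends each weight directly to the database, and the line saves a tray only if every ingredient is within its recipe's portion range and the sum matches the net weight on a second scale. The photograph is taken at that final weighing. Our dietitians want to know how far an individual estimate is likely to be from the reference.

You can use the references as they stand and run one ordinary evaluation. Summed references cause trouble when a grossly wrong ingredient weight gets into the record, inflating the nutrients and making a sensible prediction look like a huge miss. That calls for repairing the labels and scoring both versions. Your line already tests each ingredient against its portion range and confirms the sum independently, so an entry of that kind cannot be saved.

1. Ask the dietitians how large an error they can accept on a single tray for each quantity. Settle this before showing them any scores.
2. Pair each prediction with its reference, and calculate d as prediction minus reference. Use all 480 trays, treating mass, energy and protein separately.
3. Calculate mean absolute error as mean(|d|), in grams or kilocalories. Express it also as a percentage, using 100 × mean(|d|) / mean(reference).
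4. Report mean(d) as the bias. A negative value means that the camera tends to underestimate what was served.
5. Calculate the Bland–Altman limits as mean(d) ± 1.96 × SD(d). If the differences are roughly normal, about 95% of trays will fall between them. This is the most direct answer to the dietitians' question.
6. Plot d against the average of prediction and reference. If the scatter widens with meal size, say so, since one pair of limits will then be too wide for small meals and too narrow for large ones.
7. Look at the photographs behind the largest misses to learn what the camera finds difficult, such as meat hidden under gravy. Keep those trays in the scores, because similar meals will turn up in use.

Present one table of errors, bias and limits beside the agreed tolerances. If the limits are too wide, read that as a real limitation of the camera on these meals.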